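At first glance I would have taken matching calcium depth profiles to mean that two membrane simulations bind calcium equally. But ions gripping lipids and ions still enclosed in water can occupy the same depth, and only contact counts separate them. A coarse coordinate can merge distinct populations. I should apply that to my next job.

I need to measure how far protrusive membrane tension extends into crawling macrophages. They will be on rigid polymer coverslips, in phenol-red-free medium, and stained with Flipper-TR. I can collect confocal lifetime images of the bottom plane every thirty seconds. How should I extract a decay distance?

Distance from the outline is another coordinate that can group unlike things and report their mixture. My equivalent of the hydrated ions is probably free membrane curling up within the slice. Fitting its steep contribution could make tension seem too local.

On glass, adhered membrane reads about 0.25 ns below free membrane, with an actin-independent 1–2 µm rim even at still edges. Protrusion gives a roughly linear decline beyond that, over about 10 µm. For macrophages on polymer, I can only suspect this. I can't count contacts, so I'll compare the bottom with upper membrane about 3 µm higher, and profile shape-matched, actin-arrested cells. If a rim persists, I'll subtract their profile and measure where the remaining decline levels off.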